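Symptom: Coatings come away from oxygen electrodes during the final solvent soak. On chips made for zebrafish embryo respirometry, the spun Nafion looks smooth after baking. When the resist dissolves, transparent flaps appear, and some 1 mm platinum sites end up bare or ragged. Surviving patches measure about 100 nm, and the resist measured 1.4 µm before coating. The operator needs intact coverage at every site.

Likely cause: The patches dried joined to the Nafion on top of the resist. A fourteenfold height advantage is misleading, because wet depth is dry thickness divided by solids volume fraction. At 0.3%, this film represents over 30 µm of liquid, enough to flood the pattern through most of drying.

Remedy: Rebuild with 15–20 µm of resist, such as AZ 4620, so that the walls break the surface while the dispersion can still part around them. Stronger agitation of the existing chips risks dragging off more patches.

Thin 5% Nafion with isopropanol at one part to five. Give it 3–10 seconds at 750–1000 rpm, followed by 20 minutes in a 120 °C convection oven. Use a sacrificial chip to choose the remover, soak length and agitation.

Confirmation: Count bare and bridged sites on that chip, and trace across the patches for height and rims. If flaps persist, cut the amount deposited while keeping the tall walls. No published comparison of resist heights backs this remedy, so let your own inspection decide whether it has worked.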